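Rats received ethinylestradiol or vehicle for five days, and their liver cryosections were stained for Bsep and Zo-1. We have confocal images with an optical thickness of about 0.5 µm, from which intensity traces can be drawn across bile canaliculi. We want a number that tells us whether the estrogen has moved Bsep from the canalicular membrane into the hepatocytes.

Consider what produces each part of a trace. Bsep sits in a membrane folded into microvilli around a lumen. A thin slice may cross microvilli or open space, so the center can dim without any retrieval. Center/cytoplasm and inside/total ratios inherit that ambiguity, which probably explains their weaker discrimination, although this explanation is untested.

We therefore need a place where membrane is known to lie. Tight junctions border the canalicular membrane, and two resolved, equally bright Zo-1 peaks put both borders in focus. Keep perpendicular traces whose peak heights agree within 15%, judging Zo-1 alone.

Let M be the Bsep signal in 0.5 µm windows centered on those peaks. Retrieved protein enters the neighboring cytoplasm, so let N cover the next 0.5 µm outward and F a 1 µm window deeper in the cell. Sum each over both sides, leaving the center out.

Retrieval drains M and feeds N and F, so **M/(N + F)** falls. Compare it between treatments with rats as replicates, and confirm its response in tissue with known retrieval.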